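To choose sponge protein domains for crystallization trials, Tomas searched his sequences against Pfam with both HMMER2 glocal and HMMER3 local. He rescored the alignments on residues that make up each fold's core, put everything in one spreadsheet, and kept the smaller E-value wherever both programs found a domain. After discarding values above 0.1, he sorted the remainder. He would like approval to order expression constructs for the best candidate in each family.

These rows reached the spreadsheet by different routes. HMMER3 reports high-scoring local segments that survive its filters, whereas glocal HMMER2 aligns entire models and reports many poor fits too. Removing loop penalties sounds as though it should chiefly improve HMMER2's mistakes, yet HMMER3's reported mistakes look more significant after rescoring, probably in part because they were already selected for high scores. Taking the smaller E-value therefore risks spending constructs on misassigned HMMER3 fragments, and 0.1 offers little protection with either program.

Tomas should rebuild the shortlist, paying most attention to step 4.

1. Confirm the fold-critical positions with DSSP. Where structures are missing, combine conservation, predicted secondary structure, complexity and globularity, each weighted by its best true-positive rate minus false-positive rate on known structures. Exclude models without such positions.
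2. Link reference superfamilies to all their Pfam models, reserving some superfamilies for validation. Search their sequences against the full library with both programs, counting hits to unlinked models as negatives.
3. Divide each score into fold-critical and remnant sums, and convert both to E-values using the model's calibration and the database size.
4. Within each program, calculate FPR(t), the proportion of reported negatives with fold-critical E ≤ t, and select a cutoff. For a 1% target, start looking near 1e-6 for HMMER2 and 1e-9 for HMMER3. Support for these values is narrow, so his own curves should decide. Repeat for the fold-critical to remnant E-value ratio, where small values indicate core support.
5. Before filtering, pair sponge hits to the same model that overlap by at least 90%. Rank candidates by (1 − FPR) × model coverage, averaged over both programs, with zero for an absent hit. This pushes fragments down the list.
6. Measure sensitivity, error rates and error counts on the reserved superfamilies, and examine strong negatives for real structural resemblance.

He can then order from the revised ranking.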